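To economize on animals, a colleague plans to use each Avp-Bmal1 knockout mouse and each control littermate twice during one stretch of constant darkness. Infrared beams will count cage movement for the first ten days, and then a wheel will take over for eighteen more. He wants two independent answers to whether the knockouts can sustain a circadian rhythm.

The instruments switch on day ten, just when fading may begin. Most knockouts of one such line lose detectable running rhythms around days 10 to 20. Faint home-cage rhythms seem to last, but assay effects have not been disentangled from cohort and scoring differences, and this plan confounds instrument with time.

Outcomes vary among labs, so he should test his own line before declaring it arrhythmic. Run wheel and wheel-free groups in parallel for about four weeks, with beams on both, and compare genotypes on the same instrument during the closing week.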